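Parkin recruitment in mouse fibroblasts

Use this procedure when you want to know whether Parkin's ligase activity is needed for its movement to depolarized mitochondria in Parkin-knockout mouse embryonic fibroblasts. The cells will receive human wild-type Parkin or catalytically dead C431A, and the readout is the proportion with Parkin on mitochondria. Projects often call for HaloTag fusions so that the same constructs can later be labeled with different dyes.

The choice of tag matters most, because it can hide the defect you are testing. In Parkin-free HeLa cells given valinomycin for 3 hours, dimeric GST and oligomeric Ash let C431A accumulate through phospho-ubiquitin binding. That is where the effect is established, so check your own fusion in fibroblasts as follows.

1. Make wild type and C431A with HA alone. Parkin normally amplifies its recruitment by depositing ubiquitin for PINK1 to phosphorylate, and HA leaves the loss of that feedback visible. EGFP also serves for testing catalytic dependence.

2. If you need HaloTag, prepare both versions with that tag too. Being monomeric does not clear it. GST and Ash probably act by self-associating, but they might instead loosen Parkin's closed shape, which a monomer could also do.

3. Express all four constructs separately in the knockout cells at similar levels. Endogenous Parkin would supply the missing activity, and unequal expression would confuse the comparison.

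4. Treat with 10 μM valinomycin for 3 hours, with a DMSO control for every construct. The controls show what is present without depolarization.

5. Stain for Parkin and a mitochondrial marker, and score all samples by one rule so that the tags can be compared.

6. Examine the controls first. If either wild type fails to move, or HA-C431A matches wild type, troubleshoot before concluding anything. The assay has not yet shown that it can display a defect.

7. Compare the two mutants. Clearly better recruitment of Halo-C431A than HA-C431A shows that the tag masks the defect, though it does not tell you how. In that case, change tags and answer the question with the HA pair. If both mutants are recruited poorly and both wild types well, keep HaloTag and proceed.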